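This guidance is for work that uses an RNA FISH spot to locate an expressed allele, as when measuring nuclear position or gene contacts. One compact spot looks like a transcription site, but it can lie far from its gene. In fixed fetal pig muscle cells, with a probe spanning the exons of the noncoding RNA H19, expect about three quarters of single spots to lie away from both H19 loci, sometimes by more than 2 µm. Treating these spots as alleles assigns the gene the wrong position.

The RNA probably leaves its transcription site and collects elsewhere, although off-target signal or movement during preparation could also explain distant spots. In each case, the spot fails to mark the gene.

Check your transcript by sequential RNA–DNA FISH in about 50–100 nuclei of your tissue, alongside a transcript known to stay at its locus. Include a control slide treated with 200 µg/ml RNase for 1 h at 37 °C before hybridization. Accept the RNA as a tag if its spots are RNase-sensitive and adjoin an allele about as often as the reference transcript's do.

One way to do this is to hybridize a biotinylated probe to the RNA in permeabilized, undenatured, 3D-preserved cells and develop it with streptavidin–peroxidase and tyramide to stabilize the signal. Permeabilize again with 0.25% Triton X-100 in cytoskeleton (CSK) buffer for at most 3 min. Denature the cells with a differently coloured DNA probe at 75 °C for 8 min, then hybridize overnight at 37 °C. In confocal stacks, measure from each RNA spot's centre to the nearest allele's centre in three dimensions. One workable cutoff is 1 µm, which just exceeds three z-steps of 0.284 µm.

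If many spots are distant, stop using that signal as a tag, since the nearest allele need not be its source. First try an intron-only probe or a closely linked transcript, and repeat the check. Where imprinting is established, for example, paternal IGF2 RNA could tag one copy of the IGF2/H19 region, leaving the untagged copy as presumably maternal.

An RNA spot is a reasonable tag when it stays at its locus, as IGF2, DLK1 and the noncoding MEG3 do in fetal pig muscle. Being noncoding therefore does not by itself predict failure. For other transcripts, tissues or species, run the check before committing to position measurements.

By default, identify the active allele with a validated RNA and measure position from its DNA signal. Without that validation, report only where the RNA signal lies.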